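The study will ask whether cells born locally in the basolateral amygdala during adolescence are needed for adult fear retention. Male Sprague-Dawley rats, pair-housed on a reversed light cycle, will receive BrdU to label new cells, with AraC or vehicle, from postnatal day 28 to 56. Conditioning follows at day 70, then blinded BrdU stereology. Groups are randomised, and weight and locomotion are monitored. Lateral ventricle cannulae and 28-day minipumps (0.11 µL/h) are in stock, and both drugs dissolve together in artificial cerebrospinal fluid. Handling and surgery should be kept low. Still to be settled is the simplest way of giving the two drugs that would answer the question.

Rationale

The most economical arrangement is one minipump carrying BrdU with AraC or vehicle into a lateral ventricle. It uses existing stock, needs one implantation and avoids weeks of injections. Its adequacy depends on whether a resulting fear deficit could be assigned to cells born in the basolateral amygdala.

Sharing a reservoir is acceptable, because the drugs dissolve together and reduced labelling under AraC is the intended measure of suppression. Pump duration matches days 28 to 56, and the fortnight before conditioning allows the drug to clear. General sickness could distort freezing, but weight and locomotion monitoring should expose any substantial effect.

The destination of the infusion is harder to defend. Ventricular AraC reaches the subventricular zone directly and also suppresses division in the dentate gyrus, whose new neurons contribute to contextual fear memory. Exposure of the amygdala, particularly on the opposite side, would be weaker and less certain. Treated rats could therefore show both fewer amygdala BrdU cells and poorer retention even if local birth were irrelevant, since hippocampal loss could explain the behaviour and fewer incoming cells could explain the counts. Blinded stereology cannot separate these accounts, and unchanged retention might merely reflect inadequate delivery.

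Both drugs will therefore be infused together directly into each basolateral amygdala, using two tissue cannulae and two of the stocked pumps implanted in one operation. Controls will receive BrdU in vehicle through identical hardware. The slow flow suits tissue infusion, with concentrations lowered for that route, and handling scarcely increases. Any deficit will concern locally dividing cells, including glia.

It is very likely that ventricular dosing would leave the question unanswered, whereas confinement of a local dose remains a risk. A small pilot ending on day 56 will therefore confirm that the tips remain on target without lesions after skull growth, and that Ki67 counts fall in the amygdala while remaining normal in the dentate gyrus and subventricular zone.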